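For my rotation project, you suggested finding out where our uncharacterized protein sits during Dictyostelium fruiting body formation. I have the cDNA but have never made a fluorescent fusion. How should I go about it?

I'd tag it with GFP at each end in parallel, using extrachromosomal pDM vectors, since either tag could disturb localization. Include a short flexible linker and drop the stop codon for the C-terminal fusion. Skip the N-terminal version if there's a predicted signal peptide.

Sequence both, electroporate AX2 cells, and add 10 µg/ml G418 the next day, allowing one to two weeks. Include a GFP-only control and check fusion size by western blot.

Develop washed cells on thin KK2 agar at 500,000 per cm² and 22°C. Image mounds, slugs and culminants at roughly 12, 16 and 22 hours by inverting agar blocks onto coverslips. Mixing in 90% unlabeled cells makes individuals easier to see.

Trust the dimmer cells, as overexpression can mislead. If the fusions disagree, test which rescues a knockout, or tag the endogenous gene.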